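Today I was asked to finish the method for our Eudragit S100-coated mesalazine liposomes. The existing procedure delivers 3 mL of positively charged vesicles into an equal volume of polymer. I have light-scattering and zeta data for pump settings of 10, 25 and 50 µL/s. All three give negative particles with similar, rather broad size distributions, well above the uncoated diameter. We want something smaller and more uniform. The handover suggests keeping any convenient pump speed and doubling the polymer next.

Writing "addition rate has no effect" now would mistake three similar results for proof that speed cannot help. Dividing volume by rate, I get additions lasting 300, 120 and 60 seconds. In each, vesicles that have already turned negative share the vial with incoming positive ones. They probably stick together, even with plenty of polymer around. I need to get everything in quickly enough that the vesicles change sign almost together.

I'll begin with fresh measurements of uncoated diameter, polydispersity index (PDI) and zeta potential. Then I'll fix the recipe at 5 mM lipid going into an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirred at 1000 rpm for 30 minutes on ice.

The essential comparison is 25 µL/s against 250 µL/s, which takes 12 seconds, and against a single swift push of the syringe. I'll make three independent batches of each and keep the condition that reliably stays nearest the starting size and PDI. Only if the swift push also gains nothing will I call rate unimportant.

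Zeta can tell me that polymer has bound, but clumps can be just as negative as single coated vesicles. I won't rank by it. I'll also book electron microscopy, because even a respectable PDI can conceal clusters.

If aggregation survives fast delivery, I'll try stronger stirring, less concentrated liposomes and more cationic lipid, one at a time. I'll also compare half and double the polymer with everything else fixed. Doubling alone assumes too much. A shortage causes clumping, but I have no evidence for S100 above 2.5 mg/mL, and other coatings can give larger particles at higher concentrations.

The mechanism is an inference, and the case for speed rests on one small-scale formulation. I don't know the threshold or the optimum, so I'll measure our improvement before promising any.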